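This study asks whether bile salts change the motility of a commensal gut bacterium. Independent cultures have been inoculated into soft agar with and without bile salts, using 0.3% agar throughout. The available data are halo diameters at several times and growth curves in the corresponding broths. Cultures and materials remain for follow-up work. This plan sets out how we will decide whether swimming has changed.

Halos arise as growing cells move through a gel, so their size also records how readily that gel lets them pass. Bile salts may weaken 0.3% agar at concentrations as low as 0.1%, inflating an increase or masking a decrease. Support for this is only qualitative, so we will apply no numerical correction and will describe the existing data as spreading.

**Primary outcome.** We will film cells grown and kept in broth with or without bile, comparing motile fraction and speed (path length divided by time) across independent cultures.

**Plate analysis.** We will measure bead sinking at assay temperature in sterile gels containing 0.30% to 0.45% agar, with and without bile, and plot halo expansion rate against firmness. Separation at comparable firmness will support a biological effect, especially with similar growth and agreeing microscopy. A common curve will leave softening as a possible explanation.

**Pre-exposure.** Treated and untreated mid-log cells will be washed, transferred immediately to identical bile-free plates and measured early. A null result will not exclude a response that requires continued exposure.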